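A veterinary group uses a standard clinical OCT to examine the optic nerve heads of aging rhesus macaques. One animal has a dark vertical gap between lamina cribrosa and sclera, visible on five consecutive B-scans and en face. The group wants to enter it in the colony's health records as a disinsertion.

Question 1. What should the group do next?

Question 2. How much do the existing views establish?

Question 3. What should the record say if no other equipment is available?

**Answer 1.** Rescan with polarization-diversity detection and balanced reference powers. Using the two complex channel signals, locate the gap in |E1 + E2|², then examine the same slice in the polarization-independent |E1|² + |E2|². Filling in indicates artifact, while persistence without shadowing supports disinsertion.

**Answer 2.** They make noise unlikely. However, conventional OCT detects one polarization component, so birefringent sclera can darken intact tissue in every view. How often this happens in macaques is uncertain.

**Answer 3.** It should name the device and state, "A focal defect is suspected; birefringence artifact has not been excluded."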